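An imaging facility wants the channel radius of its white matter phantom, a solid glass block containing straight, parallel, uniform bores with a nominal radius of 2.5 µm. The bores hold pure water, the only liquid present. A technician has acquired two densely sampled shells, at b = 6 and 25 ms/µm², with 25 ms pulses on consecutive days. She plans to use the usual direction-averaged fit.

**1. When can a repeatable radius from this fit mislead?**

It can mislead when something besides the assumed cylinders contributes at high b. In white matter, glial processes may inflate both the spherical-mean and spherical-variance radii, usually the former more, although somas cancel from the variance. That bias returns with every scan, so tissue calls for comparing the two estimates.

**2. Does that concern apply to this block?**

It does not. All the water lies inside uniform cylinders, and the glass gives no signal. With no cells or second water compartment, the technician can proceed as planned without a second estimator.

**3. How should she obtain the radius?**

She should estimate each shell's spherical mean, SM, allowing for Rician noise and dividing by the unweighted signal. With y = √b·SM, the radius follows from r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀). The symbols denote the gyromagnetic ratio γ, gradient strength G, pulse length δ and water's diffusivity D₀ at the block's temperature. Her pulses comfortably exceed r²/D₀, roughly 3 ms. She can report the channel radius with its day-to-day variation.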